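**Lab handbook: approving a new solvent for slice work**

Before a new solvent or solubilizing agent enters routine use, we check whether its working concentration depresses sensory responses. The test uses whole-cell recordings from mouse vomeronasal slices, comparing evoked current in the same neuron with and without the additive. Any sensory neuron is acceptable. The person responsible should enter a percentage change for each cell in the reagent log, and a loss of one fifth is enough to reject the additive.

Vomeronasal current size depends enormously on the stimulus. At −70 mV, expect a few picoamperes from 1:100 urine but around 500 pA from 10 nM 17β-estradiol 3,17-disulfate (E1050) in a responsive neuron.

1. **Prepare fresh 10 nM E1050, with equal DMSO in all solutions.** Losing a fifth of this response means about 100 pA. With urine, that loss would disappear into noise and a harmful additive could pass.
2. **Screen apical cells.** Steroid-sensitive neurons lie there, although roughly nine in ten cells or more will not respond.
3. **Check the peak with 5 s pulses at −70 mV.** The planning figure comes from sparse data and may differ with our mice and internal.
4. **Repeat without the additive.** This reveals recovery time, rundown and the coefficient of variation (CV).
5. **Collect n pulses per condition, keeping CV × √(2/n) below 0.07.** This makes a 20% loss resolvable.
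6. **Log 1 − I(additive)/I(control), then wash out.** Using the cell's own control removes large differences between neurons, and recovery separates inhibition from deterioration.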